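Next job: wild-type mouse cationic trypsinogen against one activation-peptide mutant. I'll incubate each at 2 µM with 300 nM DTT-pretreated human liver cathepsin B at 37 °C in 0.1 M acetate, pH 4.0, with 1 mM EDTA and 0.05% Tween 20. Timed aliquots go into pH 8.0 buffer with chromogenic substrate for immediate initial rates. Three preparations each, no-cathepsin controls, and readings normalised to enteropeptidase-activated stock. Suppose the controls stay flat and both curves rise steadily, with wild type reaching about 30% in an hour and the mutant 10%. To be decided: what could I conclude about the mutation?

Your readout is accumulated active trypsin, so the question is whether anything besides cathepsin B cleavage could produce that gap.

Newly formed trypsin could activate more trypsinogen, and activation-peptide mutations can alter this. Flat controls don't entirely exclude it, because they lack that initial supply of trypsin. However, trypsin works very poorly at pH 4.0, and immediate initial rates leave little time for autoactivation at pH 8.0. It would need to supply much of the wild-type signal, which is unlikely with steady rather than accelerating curves.

Preferential degradation of the mutant could also lower its yield. However, both proteins give the same mature trypsin, and the mutant zymogen would have to disappear extensively to explain a threefold gap. That should flatten its curve, whereas yours keeps rising.

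Finally, the mutation could impair enteropeptidase activation and distort your reference. Provided that activation reaches its plateau, this doesn't matter. An incompletely activated mutant reference would actually inflate its percentage and understate the difference.

You could conclude that the mutation slows cathepsin B-mediated activation roughly threefold under these conditions, without abolishing it. Allowing for substrate depletion with a simple first-order model gives about 0.36 per hour for wild type and 0.11 for the mutant, although the early slopes are your best comparison. The likeliest explanation is that the altered activation peptide is a poorer cathepsin B substrate. These data would not distinguish weaker binding from slower catalysis, or establish effects on autoactivation at neutral pH or on pancreatitis.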